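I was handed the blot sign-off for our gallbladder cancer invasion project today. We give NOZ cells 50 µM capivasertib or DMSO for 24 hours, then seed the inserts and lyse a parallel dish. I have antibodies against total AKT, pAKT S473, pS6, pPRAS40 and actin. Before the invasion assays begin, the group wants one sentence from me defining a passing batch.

First, I must base the decision on downstream phosphorylation and leave total AKT free to fall. A day of capivasertib at this dose can deplete the protein, so insisting on equal AKT bands could reject dishes in which the drug worked.

My sentence will be: "Pass when pS6 and pPRAS40 are below matched DMSO and actin is even; lower total AKT is acceptable but not required."

For each band, I will calculate (band/actin in treated cells)/(band/actin in DMSO). I cannot lean on pAKT/total AKT, because losing half the AKT would double it with no gain in pAKT. I expect pAKT to rise, but responses to this drug class vary, so I will check its direction here.

There is no established size for the AKT loss. I need about three independent pilots, with vehicle replicates and parallel viability checks, to fix limits before anyone counts invading cells. The rule should pass treated pilots and fail DMSO compared with DMSO. Even then, passing will not prove that an invasion effect at 50 µM is specific to AKT.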